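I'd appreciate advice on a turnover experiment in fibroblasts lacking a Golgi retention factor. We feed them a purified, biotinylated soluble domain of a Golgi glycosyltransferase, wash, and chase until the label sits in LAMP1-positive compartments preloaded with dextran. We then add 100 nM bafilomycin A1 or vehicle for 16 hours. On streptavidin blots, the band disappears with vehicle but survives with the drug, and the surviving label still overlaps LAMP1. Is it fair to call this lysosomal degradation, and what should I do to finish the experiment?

Keep your bafilomycin assay and interpret the protection as evidence of lysosomal degradation.

Long treatments become misleading when the protein being followed still has to leave the Golgi. A cell's own poorly retained membrane enzyme can accumulate there under the drug, apparently because export stalls, and its position then says little about its usual fate. That situation calls for isolating lysosomes from cells with and without protease inhibitors. Your labeled protein, however, came from the medium and reached lysosomes before treatment began. The cells cannot make more of it, so a Golgi block cannot account for its survival.

You can finish with the following routine steps.

1. Harvest one dish at the end of the chase to define the starting amount. Fix a coverslip at the same moment to document the starting location.

2. Collect drug and vehicle dishes at several points through the 16 hours. Check viability, since losing cells would also reduce the signal.

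3. Run unfed cells alongside them. Streptavidin detects naturally biotinylated carboxylases, and you need to distinguish these from your protein in blots and images.

4. Measure the specific band on unsaturated exposures and correct for loading. Divide each value by the starting value to obtain the proportion left.

5. Test the medium for intact labeled protein, so that release from cells is not counted as breakdown.

6. Confirm loss of acidity with LysoTracker, and quantify the share of cellular label that overlaps LAMP1.

7. Repeat on separate days and compare the time courses.

If the drug consistently slows the loss and little intact protein escapes, state that the internalized domain is degraded in lysosomes in a manner requiring acidification. Keep that statement to the material you fed, since this assay does not follow the cell's own membrane-bound enzyme.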